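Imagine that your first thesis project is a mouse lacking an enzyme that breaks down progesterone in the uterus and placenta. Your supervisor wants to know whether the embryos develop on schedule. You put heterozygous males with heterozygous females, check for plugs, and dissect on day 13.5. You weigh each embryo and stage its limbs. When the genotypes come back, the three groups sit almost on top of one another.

Are they all on time, or all late? You can't tell, because even the wild types grew in a pregnancy whose hormones may have changed. So repeat the cross, and in the same weeks mate matched wild-type pairs from your colony. Now ask two questions. Do nulls differ from their wild-type siblings? That is the embryo's own genotype at work. Do those siblings differ from embryos of wild-type parents, counting each mother once? That is the shared effect you were missing. We have little evidence on how common it is, so measure it.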